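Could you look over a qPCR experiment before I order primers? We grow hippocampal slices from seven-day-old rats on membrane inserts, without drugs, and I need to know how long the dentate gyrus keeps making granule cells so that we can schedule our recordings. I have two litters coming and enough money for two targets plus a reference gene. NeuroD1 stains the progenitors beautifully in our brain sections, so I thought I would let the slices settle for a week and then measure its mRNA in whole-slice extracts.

In cultured hippocampal slices from young mice, bulk NeuroD1 mRNA can hold near its starting level for two weeks while granule cell production drops by about 90%. If rat slices behave similarly, your assay would tell you to keep recording long after most neurogenesis had stopped. Good staining in brain sections cannot rule this out.

1. Order primers for DCX first and for Hes5, which reflects stem cell-maintaining Notch signaling, second. Both follow the decline in untreated mouse slices.

2. Freeze your baseline on the day of cutting. Much of the fall happens within three days, so a settling week would hide it. Collect again around days 1, 3, 7 and 15, with four to six slices per pool.

3. Subtract the reference Ct from the target Ct to get ΔCt. Percentage of baseline is 100 × 2^−(ΔCt − mean day 0 ΔCt). Look for both transcripts to roughly halve by day 3 and later reach 20–30%. These values understate the loss of new neurons, so they are not production rates.

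4. Give sister slices BrdU for 48 hours, starting on day 0 in one group and day 7 in another. Culture each for 14 more days, then count BrdU/Prox1 double-positive cells per dentate area. Discard any transcript that stays level while these counts fall.

5. Compare with fresh tissue from age-matched rats to account for normal development, and stain for activated caspase-3 to check for progenitor death.

The expected percentages rest on limited mouse evidence, so let the counts in step 4 decide whether these markers work in your rats and your medium. If you later add drugs, validate again, because anti-inflammatory compounds can make DCX disagree with other readouts. Accept a rescue only after counting newly born cells.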